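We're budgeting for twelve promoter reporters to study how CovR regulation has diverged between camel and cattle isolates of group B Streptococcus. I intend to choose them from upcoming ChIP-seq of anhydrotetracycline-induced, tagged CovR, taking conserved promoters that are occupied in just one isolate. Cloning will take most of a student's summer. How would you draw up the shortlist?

Run the ChIP at both 50 and 200 ng/ml in each isolate. Low induction alone can make a shared target look divergent, wasting a reporter. The culprit might be phosphorylation, tagged protein level or ChIP yield, and phosphorylation can obscure sites in either isolate. Its effects aren't consistent across labs, so examine your cultures with Western and Phos-tag blots. Judge enrichment per site rather than by peak number, with non-promoter peaks assessed separately. Drop promoters that pass in each isolate at either dose, and clone from the remainder after weighing phosphorylation and sequence differences.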